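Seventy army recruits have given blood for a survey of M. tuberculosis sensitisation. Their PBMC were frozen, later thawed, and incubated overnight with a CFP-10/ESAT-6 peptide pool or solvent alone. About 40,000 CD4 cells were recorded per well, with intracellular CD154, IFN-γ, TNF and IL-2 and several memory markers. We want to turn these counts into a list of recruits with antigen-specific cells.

The natural first attempt is to subtract the control CD154 frequency and accept any positive remainder. Consider what that does for a recruit with no specific cells.

Each well samples N cells with background probability b of being positive. Its frequency has variance b(1 − b)/N, and variances add on subtraction, so:

95% counting error ≈ ±1.96 × √[2b(1 − b)/N].

Supposing b is 0.8%, our 40,000 cells give about ±0.12 percentage points, as large as many real responses. The remainder exceeds zero about half the time by chance. Non-specific activation caused by stimulation pushes it higher, and collecting more cells cannot remove that bias. The procedure follows from this.

1. Inspect every marker's raw control frequency, since b sets the noise.
2. Make CD4 cells expressing any of IFN-γ, TNF or IL-2 the readout. This matters most, because these responses are usually minimal without sensitisation. If b were 0.02%, the error would shrink to roughly ±0.02 points.
3. Account for the remaining noise by giving MIMOSA, a Bayesian mixture model, the positive and total counts from both wells. One-sided Fisher's exact tests with Benjamini–Hochberg correction can substitute.
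4. Demand a false discovery rate of at most 0.01 together with a stimulated frequency at least three times the control, because slight proportional shifts can be significant. Going from 0.20% to 0.35% fails the fold requirement, whereas 0.02% to 0.17% meets it.
5. Describe memory markers only for recruits who pass, as those proportions have no background correction.
6. List CD154-only cells separately. Their meaning is unresolved, and some could be real IFN-γ-independent responses.

This strictness sacrifices some weak responders. The algebra also cannot tell you how CD154 behaves in your hands, and the evidence is sparse and inconsistent between laboratories. Process recruits with known positive and negative interferon-gamma release assays identically, and confirm that your readout distinguishes them.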